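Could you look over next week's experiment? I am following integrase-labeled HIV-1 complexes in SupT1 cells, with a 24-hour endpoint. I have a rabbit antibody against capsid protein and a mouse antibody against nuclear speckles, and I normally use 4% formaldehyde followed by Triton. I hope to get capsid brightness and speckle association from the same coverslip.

Split the culture three ways, because your stain will miss capsid covered by CPSF6.

1. For brightness, displace CPSF6 with 15 µM PF74 from hour 22, fix at 24, then extract for 10 minutes in ice-cold methanol. SupT1 and primary CD4+ cells require both, though either serves for HeLa derivatives. Pilot each cell type, even macrophages, seeking the briefest effective exposure.
2. Process a DMSO control identically and compare nuclear spot numbers, since whether PF74 lowers them is unsettled.
3. Reserve undrugged cells for speckle association, capsid integrity and DNA exposure. PF74 can change all three.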